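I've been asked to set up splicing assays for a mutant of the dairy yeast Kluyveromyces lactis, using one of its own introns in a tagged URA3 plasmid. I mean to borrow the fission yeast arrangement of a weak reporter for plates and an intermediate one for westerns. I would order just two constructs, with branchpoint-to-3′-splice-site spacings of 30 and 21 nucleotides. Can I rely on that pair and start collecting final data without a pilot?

No, I need a pilot. Those spacings come from one intron and one mutant in fission yeast, and I am changing the intron, the mutant and the species. Even within fission yeast, an intron with a 39-nucleotide spacing can work on both plates and blots, so distance alone won't tell me what is weak or intermediate.

The reason for caution still matters to me: a construct that separates growth can leave too little product for a useful western. I should find out whether mine does.

I'll order a graded spacing series, put it into both strains and find the version that best separates them without uracil. Then I'll blot that pair beside serial dilutions of wild-type extract containing an efficiently spliced reporter.

A clear wild-type band with a weaker mutant band means one construct will do. Clear, equal bands mean I need another explanation for the growth difference. If both stay faint with heavier loading, I'll try the intermediate members first. I'll start collecting final data once each assay has a construct that distinguishes the strains.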